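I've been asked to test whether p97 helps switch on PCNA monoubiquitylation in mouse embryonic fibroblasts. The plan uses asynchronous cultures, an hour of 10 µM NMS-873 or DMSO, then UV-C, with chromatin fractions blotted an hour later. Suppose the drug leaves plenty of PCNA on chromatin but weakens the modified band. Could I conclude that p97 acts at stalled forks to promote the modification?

What bothers me is that I'd be disabling a cell-wide salvage process first, and testing one inducible reaction afterwards. Anything that lives off salvaged parts could then fail, without having any special connection to the machine I stopped.

PCNA needs free ubiquitin after UV, and p97 helps process the conjugates from which ubiquitin is recovered. A weak band might simply mean that little was left. I would be assigning p97 a job at forks on the strength of a shortage elsewhere.

In human cells, p97 inhibitor pretreatment can strongly reduce UV-induced DDB2 ubiquitylation while increasing DDB2 at lesions. Proteasome inhibition can reduce the modification too, and ubiquitin depletion is probably behind both. Other labs' findings are inconsistent, and mouse PCNA in isolated chromatin may behave differently, so I can only suspect it here.

I'll compare DMSO, NMS-873 pretreatment, NMS-873 added at irradiation, and an hour's pretreatment with 50 µM MG132, each with and without UV. Late addition is untested, but should do less harm if the waiting hour is responsible. I'll divide modified by total PCNA and normalize to unirradiated DMSO. I'll also measure XPC ubiquitylation at 15 minutes, and free ubiquitin, in whole-cell samples. If both fall with pretreatment, I'll report probable general depletion and make no claim about forks.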